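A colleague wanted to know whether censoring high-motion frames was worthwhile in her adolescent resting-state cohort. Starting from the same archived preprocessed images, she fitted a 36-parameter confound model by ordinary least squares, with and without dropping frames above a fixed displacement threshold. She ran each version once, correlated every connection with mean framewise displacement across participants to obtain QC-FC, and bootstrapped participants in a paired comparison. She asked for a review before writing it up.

Keep the single run of each version and write up the comparison as planned.

The thing to check in a benchmark like this is whether processing identical images again could change the answer. It can when a pipeline contains ICA-AROMA. The decomposition starts randomly, different components get removed, and the effect survives at cohort level. A subsequent DiCER stage can amplify it. Such a pipeline needs about ten repetitions from the ICA onward, reported as a mean and range, because bootstrapping one run cannot reveal that spread.

Her pipelines consist of a least-squares fit and a fixed threshold, applied to archived inputs. Every rerun would drop the same frames and return the same connectivity matrices, so repetition would add no information. The uncertainty from who happened to be scanned remains, and her paired bootstrap addresses it.

The write-up should give the signed mean and median absolute QC-FC, their bootstrap intervals, the dependence on distance, and a measure of preserved signal. She does not need to process the images again.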